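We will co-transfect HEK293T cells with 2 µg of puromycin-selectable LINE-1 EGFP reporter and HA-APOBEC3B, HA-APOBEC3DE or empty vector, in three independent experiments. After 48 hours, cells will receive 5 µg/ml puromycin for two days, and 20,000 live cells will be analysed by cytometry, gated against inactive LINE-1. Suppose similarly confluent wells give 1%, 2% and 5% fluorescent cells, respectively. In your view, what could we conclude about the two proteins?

The cytometer reports the fraction of surviving cells bright enough to cross the gate. With this reporter, fluorescence requires splicing, reverse transcription and integration, while the inactive LINE-1 accounts for autofluorescence and leakage. If neither protein did anything, I would expect about 5% in every condition. Instead I have roughly 200 and 400 positive cells against 1,000, differences far beyond counting noise.

Could poorer transfection or toxicity produce that? Untransfected cells would dilute the signal, but two days in 5 µg/ml puromycin should remove most of them. To turn 5% into 2% or 1%, they would have to make up about 60% or 80% of the live cells in the APOBEC wells, assuming clean selection in the control. Similar confluence after selection argues against such large differences in delivery or survival, although it would not reveal subtle ones.

Could the proteins hide the signal by mutating or dimming EGFP? The inactive element cannot test that, since it is dark anyway. However, most positive cells would have to disappear below the gate, which requires heavy mutation or strong suppression of a bright reporter. Editing of new LINE-1 cDNA would itself be a form of restriction, and wholesale damage to the plasmid should also compromise puromycin resistance. I think a general reporter effect is unlikely to explain this much, and a constitutive EGFP control would check it.

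I also hesitate over the twofold gap between the proteins, because a twofold difference in their abundance is quite plausible and could account for it. That limits the ranking, but not the finding that each inhibits.

I would conclude that both proteins restrict LINE-1 retrotransposition when overexpressed in HEK293T cells, APOBEC3B by about 80% and APOBEC3DE by about 60%. APOBEC3B has the larger effect as transfected, but calling it intrinsically more potent needs comparable levels on an anti-HA blot. These data do not establish whether deamination is involved or whether endogenous levels would suffice.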